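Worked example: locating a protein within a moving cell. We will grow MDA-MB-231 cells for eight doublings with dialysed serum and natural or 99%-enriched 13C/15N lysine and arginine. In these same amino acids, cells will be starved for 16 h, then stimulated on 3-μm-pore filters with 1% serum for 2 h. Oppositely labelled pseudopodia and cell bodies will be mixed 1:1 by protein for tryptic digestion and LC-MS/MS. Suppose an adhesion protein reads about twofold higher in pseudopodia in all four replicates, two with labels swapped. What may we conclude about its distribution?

My first thought is whether the labelling could manufacture this ratio, since any light protein left in the heavy culture would be credited to the other fraction. After eight doublings, dilution alone leaves only 1/256 of the original protein, about 0.4%, and turnover reduces that further. Dialysed serum limits fresh light amino acids, the label is 99% enriched, and starvation and stimulation keep the same labels. To turn an even distribution into a twofold light excess, about a third of the heavy culture's protein would have to be light, whereas I expect roughly a percent or two at most. That bias would also favour whichever fraction was light, so it could not favour pseudopodia in both orientations. The swap likewise rules out loss of heavy signal through arginine-to-proline conversion as the explanation.

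Next I consider what mixing equal protein means. Cell bodies contain the nucleus, which is largely kept out of 3-μm pores over two hours, so an evenly spread cytoplasmic protein can look somewhat enriched in pseudopodia. If nuclear material is roughly a fifth to a third of cell-body protein, that gives about 1.25- to 1.5-fold. To give twofold, excluded material would have to make up half of it. This could contribute, and I would look at ordinary cytosolic proteins in the same data before claiming active targeting, but it does not undo the measured enrichment.

I conclude that the protein is enriched in pseudopodia, making up about twice as large a share of total protein there as in cell bodies after two hours of serum stimulation. That does not mean most of its molecules are there, because pseudopodia hold only a small part of the cell's protein, nor does it show that the protein drives migration. It is a sound localisation result, and imaging would show where within the protrusion the protein sits.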